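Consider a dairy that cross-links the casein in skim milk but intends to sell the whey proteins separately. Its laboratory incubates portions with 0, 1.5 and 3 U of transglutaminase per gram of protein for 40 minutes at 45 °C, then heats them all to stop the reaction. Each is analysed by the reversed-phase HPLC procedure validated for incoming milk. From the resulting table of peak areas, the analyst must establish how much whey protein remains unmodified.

The validation covered incoming milk, which contains none of the enzyme's products. Treatment can convert a mass of casein larger than the whole whey fraction, and some cross-linked material probably elutes beneath the whey peaks, although the interfering species remain unidentified. Those peaks can therefore rise while whey monomers are being consumed.

Begin by dividing each whey area by that of the heated portion without enzyme. A value above one, beyond repeatability, reveals interference. A value near one settles nothing, since overlap can offset loss.

The deciding step is a separation based on another principle. Run every portion on a non-reducing 4–20% SDS-PAGE gel with milk protein standards. If the β-lactoglobulin or α-lactalbumin monomer band weakens as the dose increases, that protein has been modified, whatever its peak suggests. Expressing the loss as a percentage requires calibrated densitometry.

The chromatograms still serve for following casein conversion. The whey proteins, however, may be declared preserved only when independent measurements are precise enough to exclude a loss that would matter to the dairy.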